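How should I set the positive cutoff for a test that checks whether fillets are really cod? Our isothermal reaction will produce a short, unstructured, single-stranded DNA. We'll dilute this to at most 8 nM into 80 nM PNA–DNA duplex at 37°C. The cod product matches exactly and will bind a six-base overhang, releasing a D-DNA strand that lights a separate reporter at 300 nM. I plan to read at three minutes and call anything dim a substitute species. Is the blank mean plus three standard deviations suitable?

Settle the toehold and reading time before choosing a cutoff. Otherwise real cod may look dim because its reaction is unfinished, and you could accuse an honest supplier.

Six bases are about enough for maximum speed in all-DNA displacement at room temperature. With a PNA–DNA duplex at 37°C, the rate continues climbing through ten, and even then only gets near 10⁵ M⁻¹s⁻¹. That behaviour comes from one group of unstructured sequences. It may arise from strong PNA pairing together with the temperature, or from that group's toehold binding poorly, but in either case you should start long and time your own probe.

1. Extend the overhang to ten bases complementary to the cod product. To save length, cut the duplex instead, as four fewer pairs make little difference to speed. Avoid sites where cod itself varies in or beside the toehold, because a mismatch there can slow displacement a hundredfold or more.

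2. Estimate the time to 90% reaction as 2.3/(kC), where k is the rate constant. C is the 80 nM PNA–DNA duplex, and using the 300 nM reporter would make the wait look almost four times too short. Provisional constants of 10⁵ and 3 × 10⁴ M⁻¹s⁻¹ give about 5 and 16 minutes, both beyond your planned read.

3. In the final assay mixture at 37°C, test DNA inputs pairing with six, eight and ten overhang bases, with a no-input control. Watch for an hour or more, until each signal stops rising. Retain ten unless something shorter is at least as fast.

4. Subtract the control and find the time to 90% of the final signal. Confirm it with real cod product, and fix your read no earlier than that.

Then run blanks, low-input cod and the expected substitute species at that fixed time. Place the cutoff above both the blanks and the substitutes, and below the weakest cod you need to accept.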